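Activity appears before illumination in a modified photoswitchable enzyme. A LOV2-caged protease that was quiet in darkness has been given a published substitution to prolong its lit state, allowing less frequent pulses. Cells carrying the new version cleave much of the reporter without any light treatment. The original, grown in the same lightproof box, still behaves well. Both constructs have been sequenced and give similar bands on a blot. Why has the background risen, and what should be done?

My best bet is that the substitution has loosened the cage. Mutations that alter LOV2 recovery can also raise dark activity, and cleavage is irreversible, so even a small leak accumulates. This varies between fusions, so check the alternative, stray light during handling. A longer lit state lets brief exposures add up, so conditions safe for the original can activate the mutant.

Prepare fresh cells with each construct under dim red light from transfection to lysis, alongside normally handled cells. If possible, include the mutant with C450A added (oat LOV2 numbering), which blocks photoactivation.

- If cleavage persists, the cage leaks. Lower or shorten expression, try the stabilising G528A/N538E pair, or screen several other slowing substitutions, such as V416I, beside the original, dark and lit. Confirm that any tight, responsive variant really allows longer gaps between pulses.
- If strict darkness or C450A removes the background, light is responsible. Use foil and red lighting, and filter the microscope's transmitted light.

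The dependable fallback is the original construct with timer-controlled LEDs delivering frequent pulses.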